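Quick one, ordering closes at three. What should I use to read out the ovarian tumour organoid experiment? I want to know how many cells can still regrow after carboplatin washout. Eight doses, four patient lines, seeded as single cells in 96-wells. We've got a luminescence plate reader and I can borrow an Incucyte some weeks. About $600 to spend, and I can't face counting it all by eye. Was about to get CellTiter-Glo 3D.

Skip CellTiter-Glo 3D and count regrown organoids by automated imaging. ATP can't distinguish a few large survivors from many small ones, and arrested cells still contribute. Spend the money on matrix and clear, flat-bottomed plates.

1. Seed about 500 to 1,000 strained single cells per well in a thin matrix layer, with at least triplicates and untreated controls for each line.
2. After washout, allow 14 to 21 days for regrowth, since survivors often lag.
3. Book the Incucyte for the endpoint, plus a baseline if possible. Check that it has the organoid module, or use any microscope that can capture whole wells at a few depths.
4. Batch count in Fiji or ilastik, both free, with a fixed cutoff of around 50 µm diameter. Check a dozen wells by eye. Record sizes too, since slow survivors can fall below the cutoff and be scored as killed.
5. Divide organoids by cells seeded, then normalise to that line's untreated control to get the surviving fraction.

If imaging access is doubtful, order some MTT today. It turns live organoids dark enough to count from a high-resolution flatbed scan, though it ends the culture. Fix or image controls early if they start merging, and replate a few unstained treated wells to confirm lasting regrowth. Include some high-dose wells that look empty: if they regrow, your counts are missing survivors.

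CellTiter-Glo is only the better buy if total viable mass would answer your question.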